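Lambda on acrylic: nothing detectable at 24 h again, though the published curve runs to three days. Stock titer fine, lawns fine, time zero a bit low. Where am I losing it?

My best bet is that you are losing it as the drop dries. Lambda tolerates drying poorly in water or plain buffer, and a published curve made with broth lysate or added protein can last much longer. If you take time zero after drying, that would also explain the low start. Match the published suspending medium, or try LB with 10 mM magnesium sulfate or SM with 0.3% BSA.

Next come the holding conditions. Match their temperature, humidity and drop size, and keep the coupons in a dark, closed box with a logger, away from cabinet airflow. Saturated potassium carbonate holds about 43% humidity if they give no figure. Match their PFU per wetted area as well, since a weaker or more widely spread inoculum may die out sooner. To check that for lambda, spot two concentrations tenfold apart over the same area. Compare detection limits too, because you could have the same decay with less room to see it. Eluting in 10 mL and plating 100 µL makes one plaque equal to 100 PFU per coupon. Aim to apply at least ten million PFU and elute in 1 to 2 mL.

Poor recovery is third, and moves up if your low time zero is taken wet. Soak for 15 minutes in SM with gelatin and 0.05% Tween 20, rocking gently, then pipette over the spot. Keep magnesium in and EDTA out, since lambda needs it to stay intact. Rinse cleaned coupons well and dry them fully before use.

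One run should separate these. Spot 10 µL in your current medium and in the protein medium, in triplicate, and elute while wet, just dry, and at 2, 6 and 24 hours. Keep some of each inoculum in a closed tube alongside. Low wet counts point to recovery or coupon residue, a sharp fall at dryness that protein prevents points to drying, and a steady fall afterward points to holding conditions. Loss in the tube implicates the medium.

If it still vanishes, run qPCR on the eluates. Plenty of genomes without plaques means real inactivation, so sample over the first eight hours and report the shorter survival.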